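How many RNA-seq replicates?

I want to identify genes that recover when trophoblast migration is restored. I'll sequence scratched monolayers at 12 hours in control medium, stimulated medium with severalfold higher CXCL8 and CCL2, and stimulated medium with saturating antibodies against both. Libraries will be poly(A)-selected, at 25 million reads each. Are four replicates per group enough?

Best answer. Your third group assumes that eliminating an elevated signal recreates normality. If the ordinary level does useful work, elimination creates a separate abnormal state, and replication only describes that state more precisely.

Your "restored" cells could therefore be chemokine-deprived and still slow. You might discard migration genes because they failed to recover.

Four independent replicates is a reasonable start once that group really is restored. Trophoblast movement probably depends on baseline CXCL8 and CCL2 and suffers from extra, so neutralize only the extra. First run scratch assays with the antibodies separately and combined, in twofold steps from 0.125 to 2 µg/mL, in both media, against matched isotype. Take the lowest dose that nearly restores closure while leaving control cells at full speed. Confirm it in each medium batch before making libraries.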